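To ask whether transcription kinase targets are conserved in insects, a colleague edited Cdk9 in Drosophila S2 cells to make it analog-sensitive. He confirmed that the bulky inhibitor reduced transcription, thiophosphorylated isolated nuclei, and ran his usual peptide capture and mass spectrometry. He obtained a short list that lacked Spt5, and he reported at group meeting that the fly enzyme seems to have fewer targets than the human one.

The comparison is premature. Missing Spt5, an established substrate, suggests underlabeling, which a successful inhibitor test cannot exclude. He should express additional tagged analog-sensitive Cdk9 in the edited cells, show by immunoblot that its level rises, and confirm that it co-precipitates cyclin T. Whether this helps in fly nuclei needs checking, so he should label both lines alongside negative controls and look for stronger specific signal and Spt5 recovery. Added targets will need validation at normal kinase abundance, and proteins that remain undetected cannot be counted as evolutionary losses.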